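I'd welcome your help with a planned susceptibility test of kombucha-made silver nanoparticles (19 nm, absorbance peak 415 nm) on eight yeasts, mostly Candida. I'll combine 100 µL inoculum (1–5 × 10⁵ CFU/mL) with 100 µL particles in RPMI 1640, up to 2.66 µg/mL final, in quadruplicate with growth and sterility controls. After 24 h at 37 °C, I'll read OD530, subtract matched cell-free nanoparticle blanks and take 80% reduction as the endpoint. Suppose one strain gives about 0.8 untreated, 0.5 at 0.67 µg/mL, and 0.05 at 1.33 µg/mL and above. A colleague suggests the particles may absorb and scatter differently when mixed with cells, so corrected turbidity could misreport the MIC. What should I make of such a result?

Let's put the threshold on the board first. With untreated growth at 0.8, an 80% reduction means a corrected OD of 0.16 or less. We have about 38% inhibition at 0.67 µg/mL and 94% at 1.33 µg/mL. To move the MIC down a dilution, the particles would have to add a false 0.34 at 0.67 µg/mL. To move it up, we would have to over-subtract by more than 0.11 at 1.33 µg/mL.

Your colleague's mechanism is real. Silver particles can aggregate in salty medium or on cell walls, shifting their extinction from 415 nm towards 530 nm, and cells can also stabilise or help dissolve them. A cell-free blank need not match perfectly.

But how much signal can this little silver give? As a rough estimate, 1.33 µg/mL of 19 nm particles gives an absorbance of about 0.1 at the plasmon peak over the short path of a microplate well, and about 0.01 at 530 nm. Aggregation might raise the latter to a few hundredths. We cannot over-subtract more than the particles contribute to the blank, so even their complete disappearance in the wells with cells would leave us below the threshold. At 0.67 µg/mL we have half as much silver and need an error three times larger. The identical readings at 1.33 and 2.66 µg/mL also argue against a substantial artefact that grows with dose, and comparing your particle blanks with the sterility wells will show how small the correction is.

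We should take the result at face value and report an MIC of 1.33 µg/mL for that strain, using the 80% endpoint at 24 hours in RPMI. The actual crossing lies between 0.67 and 1.33 µg/mL. This shows growth inhibition, and we would need to subculture the clear wells to claim killing.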